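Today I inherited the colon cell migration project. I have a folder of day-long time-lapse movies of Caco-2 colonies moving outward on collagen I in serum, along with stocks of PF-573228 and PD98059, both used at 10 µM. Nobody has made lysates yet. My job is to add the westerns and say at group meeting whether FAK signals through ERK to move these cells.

My first instinct is to predict less phospho-ERK under the FAK inhibitor, or no difference if serum compensates. That leaves out overshoot. Caco-2 cells can answer PF-573228 with extra phospho-ERK inside an hour and still have nearly twice the control level a day later, all while FAK phosphorylation and movement are down. Labs working with other cells get mixed answers, including a drop or a flat response. The movies cannot settle which I have, so I need to measure it.

Timing matters most. I'll lyse at one hour and at the time of the last frame, with a vehicle dish for each. PD98059 can suppress ERK at first and then let it rebound past baseline, so either harvest alone could mislead me. I'll copy the movies' density, serum and dosing schedule too, since a pulse need not act like continuous exposure.

Each lysate gets probed for phosphorylated and total forms of both kinases. That includes FAK in the PD98059 dishes, because blocking downstream can stimulate upstream. I'll take phospho over total, then divide by that ratio in the corresponding vehicle dish. My tests must be two-sided, and I'll use a pilot to set replication, expecting the most scatter in late ERK.

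To decide whether PF-573228 worked, I'll look at pY397. A dark phospho-ERK band is no reason to throw away the stock.

Should early and late samples point opposite ways, I'll fill in the hours between and measure colony advance over those same stretches of the movies. Any slowing with PD98059 might trace to the early blockade alone.

If I do see overshoot, it will be tempting to call it lost feedback. That idea is untested, and this dose could hit other targets. I'll run several concentrations and a FAK knockdown, and favor an on-target effect only if the rise holds up.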